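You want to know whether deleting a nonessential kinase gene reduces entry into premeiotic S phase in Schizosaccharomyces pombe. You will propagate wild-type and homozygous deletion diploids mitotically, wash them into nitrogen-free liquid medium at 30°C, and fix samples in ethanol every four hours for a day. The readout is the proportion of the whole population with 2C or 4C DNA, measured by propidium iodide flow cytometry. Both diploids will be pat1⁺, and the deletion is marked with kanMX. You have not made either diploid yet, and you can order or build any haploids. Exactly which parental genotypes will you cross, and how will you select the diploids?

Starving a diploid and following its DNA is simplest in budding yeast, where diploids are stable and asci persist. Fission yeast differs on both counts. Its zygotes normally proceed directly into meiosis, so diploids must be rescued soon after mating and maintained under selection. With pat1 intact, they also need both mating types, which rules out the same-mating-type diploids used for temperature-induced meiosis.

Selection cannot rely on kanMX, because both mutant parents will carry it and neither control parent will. During the mitotic divisions before starvation, a switching-competent mat1 locus is imprinted, broken at replication and repaired by copying mating-type information from elsewhere. Could that leave a diploid with the same information on both homologues? If so, conventional ade6 selection would retain it, yet it could not enter meiosis unaided. It would masquerade as a replication-defective 2C cell, or find a partner and raise the apparent DNA content.

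The mechanism supplies a suspicion but no frequency for ordinary heterothallic stocks. Only experiments on their diploids, so far limited, indicate that mating and single-type expression are common enough to muddy bulk profiles, and switching remains an inferred cause. Looking at starved cells with a fluorescent reporter for each mating type would show how mixed a culture is. H1Δ17 blocks switching, so it addresses the suspected source.

Use prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, their mat1 alleles linked to natMX and hphMX respectively, with kinaseΔ::kanMX in both for the mutant cross. Mate on malt extract and select the next day on yeast extract with nourseothricin plus hygromycin. Start cultures from fresh colonies to limit the risk of early sporulation.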